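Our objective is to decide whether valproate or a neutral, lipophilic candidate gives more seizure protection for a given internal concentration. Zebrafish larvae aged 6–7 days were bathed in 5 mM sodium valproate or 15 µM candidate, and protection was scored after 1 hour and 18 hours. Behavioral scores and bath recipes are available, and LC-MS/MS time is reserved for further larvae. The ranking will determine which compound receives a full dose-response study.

Each protection score will be paired with a concentration measured after the same exposure time. We will not substitute bath values or an assumed plateau, since larval uptake and clearance may shift during treatment. Valproate may reach only 2–3% of the bath at an hour, with about a third as much at 5 minutes and at 18 hours. A lipophilic compound may enter far more readily and decline less. Assuming accumulation could thus understate valproate's overnight effect per unit concentration more than tenfold.

These expectations rest on sparse, conflicting evidence, so both compounds will be profiled at 5 and 30 minutes and 1, 3, 8 and 18 hours. We will use identically washed pools of at least six larvae on three days, with dip-and-wash controls. Matrix calibration will span 0.1–10% of the bath for valproate and exceed 100% for the candidate.

Rankings will be reported separately for each time, because protection can outlast a fall in concentration. Any fall will prompt bath, pH and metabolite checks. Health scores will flag immobility that could mimic protection. Conclusions will apply to whole-body exposure only.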